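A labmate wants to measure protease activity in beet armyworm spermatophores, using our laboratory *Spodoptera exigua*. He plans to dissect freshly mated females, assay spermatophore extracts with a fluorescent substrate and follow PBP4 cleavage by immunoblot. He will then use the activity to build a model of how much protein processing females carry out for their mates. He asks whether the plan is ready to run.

His model could credit females with the male's work, since dissected spermatophores have contacted both sexes' secretions. PBP4 is cleaved even in spermatophores finished outside the female, likely by a male protease. He should gently remove females five minutes into copulation, keep the males alive and collect the spermatophores they complete, with virgin male accessory glands as the reference before transfer. This material suits immunoblotting, so he can try his fluorescence assay alongside the blot. Brief coupling may still contribute female material. He should therefore model any activity found there as not requiring her continued presence.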